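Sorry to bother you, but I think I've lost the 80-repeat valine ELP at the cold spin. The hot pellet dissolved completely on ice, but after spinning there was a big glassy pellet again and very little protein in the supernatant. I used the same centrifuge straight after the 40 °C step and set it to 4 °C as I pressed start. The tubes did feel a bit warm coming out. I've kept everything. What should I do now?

Your protein is almost certainly in that glassy pellet, and it should be fine. A rotor fresh from 40 °C takes much longer to cool than the chamber, so the sample probably warmed past its transition and you did a second hot spin by accident.

Put the pellet on ice with cold PBS or your usual buffer, with no added salt, using the same volume as before. Leave it for 30 to 60 minutes, pipetting gently now and then, or rock it overnight in the cold room if it's slow. Meanwhile, run the centrifuge at 4 °C for 20 to 30 minutes, until the rotor itself feels cold. Spin at about 15,000 g for 10 to 15 minutes and take off the supernatant straight away. Expect only a small pellet of contaminants.

For a quick check, warm a little supernatant to 40 °C, adding some NaCl if needed. Clouding that clears on ice means you have your ELP back. Keep all the fractions until you've run a gel.

If a big pellet returns in a properly cold rotor, salt carried over from the hot spin is probably lowering the transition. Redissolve it in two to three times the volume of cold water and spin again. Next time, keep a spare rotor in the fridge if you have one.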